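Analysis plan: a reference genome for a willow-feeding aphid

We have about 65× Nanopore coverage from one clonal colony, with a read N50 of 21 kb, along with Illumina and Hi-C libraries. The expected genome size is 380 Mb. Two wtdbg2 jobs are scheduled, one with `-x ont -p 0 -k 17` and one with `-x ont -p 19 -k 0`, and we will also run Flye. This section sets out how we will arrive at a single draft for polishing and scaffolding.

The customary first move is to rank the drafts and keep the winner. That could lose genes and joins, because ordinary and homopolymer-compressed k-mers can assemble different regions successfully, probably by detecting different read overlaps.

We will therefore run BUSCO identically on both wtdbg2 drafts and compare gene identifiers before discarding either. The number complete only in the weaker draft, divided by the number searched, will be our rough ceiling on the completeness gain. We will also align the drafts to find contigs that span the other's breaks.

If the weaker draft contributes genes or joins, we will combine them in quickmerge, with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. Otherwise we will skip merging.

Evidence for this approach comes from one genome, so we will judge the merge against both inputs and Flye at the same polishing stage. Acceptance requires better completeness and contiguity, little extra duplication and a size near expectation. Polishing, haplotig purging, a short-read k-mer check and Hi-C misjoin correction will follow.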